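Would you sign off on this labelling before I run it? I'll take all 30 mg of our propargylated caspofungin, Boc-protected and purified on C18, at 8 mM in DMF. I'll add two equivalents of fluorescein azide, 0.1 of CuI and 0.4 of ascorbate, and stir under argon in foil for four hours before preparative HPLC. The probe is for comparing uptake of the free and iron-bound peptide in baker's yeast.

One thing needs attention: a compound that forms metal complexes is going into a reaction run by a small dose of metal, with nothing supplied to keep that metal active. A substrate rich in donor atoms can compete for the catalyst and win, and protection only removes the donors that it covers.

In your flask, the amines are covered, but the crowded hydroxyls and amides are free, and there is just one copper for every ten peptides. You could put your entire stock through preparative HPLC and collect only unreacted alkyne.

So I'd revise it first. Boc-protected caspofungin can give no product under ligand-free click conditions, probably because the rest of the peptide traps copper, and 2,2′-bipyridine can turn that into a good yield. This rests on limited evidence, with mixed results elsewhere, so test it in your own hands.

Premix CuI and bipyridine at 0.2 equivalents each, a sensible guess at the loading, and leave your other amounts unchanged. Use about 1 mg of peptide, with a matched ligand-free vial for comparison. At two hours, check by LC-MS for disappearing alkyne and a new peak with both fluorescein absorbance and the combined mass. Warm to 60°C if conversion lags, and scale up and book the HPLC only when that peak is confirmed.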